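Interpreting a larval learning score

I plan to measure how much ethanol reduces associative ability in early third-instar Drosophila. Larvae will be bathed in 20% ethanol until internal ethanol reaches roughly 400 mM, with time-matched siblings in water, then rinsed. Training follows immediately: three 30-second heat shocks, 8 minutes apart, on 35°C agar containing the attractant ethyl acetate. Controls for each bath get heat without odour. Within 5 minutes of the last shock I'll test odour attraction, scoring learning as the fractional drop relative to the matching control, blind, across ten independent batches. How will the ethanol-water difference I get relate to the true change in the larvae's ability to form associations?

A learning score depends on how strongly the larvae felt the punishment as well as on their ability to associate it with odour. An internal 400 mM is about 1.8% ethanol by weight per volume, a level at which broad neural depression and sedation are expected. Even with clearance, much should remain through 17 minutes of training. Meanwhile, 35°C is a mild punishment, so modest blunting of heat sensation could remove much of its teaching effect. Your heat-only controls cannot correct for this, because they form no odour-heat association however hot the shock feels.

Ethanol at this dose may also impair crawling and smelling. Normalising to matched controls partly handles poor test performance, but it misses weak odour perception during training, and the fraction becomes unstable if control attraction collapses.

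Your difference will most likely overstate the loss of associative ability, and could appear even with that ability intact. The size of the excess needs testing. Compare heat-evoked escape responses at 35°C, crawling speed and naive odour attraction at the relevant times after bathing. Then lower the dose until these match the water group. At 400 mM, you can report only impaired conditioned performance.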